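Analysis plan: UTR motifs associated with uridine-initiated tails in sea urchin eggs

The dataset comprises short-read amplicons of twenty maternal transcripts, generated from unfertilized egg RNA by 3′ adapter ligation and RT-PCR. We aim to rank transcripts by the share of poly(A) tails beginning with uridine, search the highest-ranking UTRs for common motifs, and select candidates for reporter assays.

The customary analysis would rank transcripts directly from amplicon base counts. However, these can show first-position uridine rivaling adenosine where other methods find little, so the motifs might predict library behavior. Resampling the reads would not reveal this.

Ranking will therefore depend on confirmation in ribodepleted RNA-seq prepared separately from the same egg RNA. We will seek at least a few dozen junction reads per transcript, which supports only broad high and low classes.

In both datasets, we will verify UTR ends against the genome and compute uridines divided by tails covering each position. We will document whether the RT primer favors A-ended molecules. Detection, frequency and location of non-A bases will be compared separately for each transcript, with counts reported by method.

Only transcripts with concordant results will enter the motif search. Discordant or untested signals will be listed as amplicon findings of possible technical origin. If no enrichment replicates, the search will not proceed. We will apply no correction factor, because existing evidence is too thin to justify one.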